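When does a negative result describe only the preparation? Trimers of the neuronal scaffold gephyrin and a shortened form of its partner collybistin emerge separately from a sizing column. Add brain lipids and they travel together, probably because gephyrin can now make a necessary contact with itself.

Or take an antitrypsin variant whose capture of elastase is favoured by a fucose sugar. Removing the sugar chain's terminal residues to simplify analysis erases that advantage, probably because the fucose acts through them. Each simplified sample conceals something real by omitting an accessory.

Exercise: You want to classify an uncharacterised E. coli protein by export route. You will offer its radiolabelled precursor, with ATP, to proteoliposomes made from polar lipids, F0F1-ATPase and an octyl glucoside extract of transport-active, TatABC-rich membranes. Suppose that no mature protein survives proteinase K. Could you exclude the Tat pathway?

Solution: A reassembled membrane is standing in for the original, so accessories may be absent here too. The precursor and TatABC are the would-be partners, and the counterpart of the brain lipids is MPIase, a glycolipid that appears to gather precursors at the membrane. Too little survives reconstitution, however active the source. Even true Tat substrates would be rejected, so you could exclude nothing.

MPIase has to be added back. Fuse the vesicles 4:1 with liposomes containing MPIase and diacylglycerol at 25% each, giving 5% relative to final phospholipid. Repeat the assay beside a known substrate and a twin-lysine signal mutant. Digest with 0.5 mg/mL proteinase K for 20 minutes at 25°C, and score protected precursor, since insisting on signal cleavage can produce a second false negative.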